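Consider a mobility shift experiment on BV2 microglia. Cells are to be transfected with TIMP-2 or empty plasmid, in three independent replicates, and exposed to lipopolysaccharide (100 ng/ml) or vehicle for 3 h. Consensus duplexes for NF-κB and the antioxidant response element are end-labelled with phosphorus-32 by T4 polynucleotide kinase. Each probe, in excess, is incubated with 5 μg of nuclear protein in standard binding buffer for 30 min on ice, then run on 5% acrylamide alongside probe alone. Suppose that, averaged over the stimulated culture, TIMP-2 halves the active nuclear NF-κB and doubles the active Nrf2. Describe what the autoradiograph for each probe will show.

With probe in excess, the intensity of a shifted complex is approximately proportional to the active factor in the extract. The lanes being compared share the same labelled probe, protein load, transfection procedure and LPS exposure. Labelling efficiency therefore cancels within each probe, although not between probes. Incomplete transfection causes no further dilution, because the stated changes are already culture averages.

One concern is that nuclear proteins could bind DNA regardless of sequence, which the probe-only lane would not reveal. Such background adds to the signal, so it does not cancel in a ratio. A comigrating background equal to the control signal would turn a halving into 0.75 and a doubling into 1.5. However, standard binding buffer normally contains carrier such as poly(dI-dC), and residual nonspecific complexes are usually weak or migrate separately, so interference on that scale is unlikely.

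The antioxidant response element can also bind related factors, including small Maf dimers and, depending on its sequence, AP-1. These need not follow Nrf2, so the sum of all shifted material may change less than the Nrf2 complex itself. This bears on which band is measured, and an Nrf2 antibody can settle the assignment, but it gives no reason to expect the increase to disappear or reverse.

Both autoradiographs should thus show abundant free probe near the bottom of every lane, with no shift in the probe-only lane. For NF-κB, vehicle lanes should have a faint retarded band or doublet, the LPS-treated empty-plasmid lane a strong one, and the LPS-treated TIMP-2 lane the same complex at about half that intensity. For the antioxidant response element, the Nrf2-containing band should be about twice as intense in the stimulated TIMP-2 lane as in the stimulated empty-plasmid lane. Band positions will be unchanged by TIMP-2, and its effect in vehicle-treated cells is not fixed by the information given.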